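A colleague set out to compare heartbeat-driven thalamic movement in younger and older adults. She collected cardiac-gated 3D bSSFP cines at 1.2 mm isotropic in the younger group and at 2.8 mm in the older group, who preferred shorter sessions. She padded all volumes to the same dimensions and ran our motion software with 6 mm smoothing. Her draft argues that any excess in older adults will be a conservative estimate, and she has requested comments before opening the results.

The claim of a conservative estimate should go. Our software uses phase-based optical flow, which can report more displacement once voxels exceed roughly 1.8 mm. Equal dimensions and equal physical smoothing do not remove that risk, so her protocol alone could produce an apparent age effect.

Her argument assumes that blurring shrinks measured motion. The estimator, however, works from image intensities, effectively dividing temporal change in local phase by its spatial gradient. Blurring need not reduce that ratio. Beside the third ventricle, brightness changes in voxels containing both thalamus and fluid may even be counted as movement. This cause is only suspected, and the size of the bias is not established.

She should acquire both groups at one resolution between 1.2 and 1.8 mm and process them with fixed settings. Interpolating the coarse images cannot unmix their voxels. To judge whether the existing data are comparable, she can scan the same volunteers twice at each resolution and see whether the protocol difference exceeds the difference between repeats. Until then, age and voxel size cannot be separated.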